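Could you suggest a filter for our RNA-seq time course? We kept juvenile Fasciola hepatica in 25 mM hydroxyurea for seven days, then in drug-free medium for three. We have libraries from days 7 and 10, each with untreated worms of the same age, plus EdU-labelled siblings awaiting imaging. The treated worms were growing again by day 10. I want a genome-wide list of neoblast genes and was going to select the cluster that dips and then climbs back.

Start with the cluster that dips and stays down. After this exposure, flukes can enlarge while EdU-positive nuclei remain scarce, so your filter could discard true neoblast genes and collect growth or stress responses. Calculate treated-to-control ratios on each day, and shortlist genes that remain depressed alongside nanos and argonaute. Image those siblings before finalising the list, because evidence for stalled proliferation is limited and the transcript pattern is inferred from cell counts. Demand a climb back only under a regimen where you have seen EdU labelling return.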